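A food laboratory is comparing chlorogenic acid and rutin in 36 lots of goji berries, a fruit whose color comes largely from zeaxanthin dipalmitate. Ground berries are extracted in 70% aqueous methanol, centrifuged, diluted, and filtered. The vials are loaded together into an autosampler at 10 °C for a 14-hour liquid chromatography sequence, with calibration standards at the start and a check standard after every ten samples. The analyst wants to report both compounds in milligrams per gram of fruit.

A peak area represents the sample only if the analyte stays intact and dissolved until injection. Cooling helps with the first condition but can defeat the second. In concentrated extracts of very apolar carotenoid esters, a cold tray can remove much of the signal within hours, probably through crystallization. Such extracts are held at 20 °C with an antioxidant.

Here, however, the analytes are polar phenolics in aqueous methanol. They remain soluble at 10 °C, and the solvent leaves nearly all the zeaxanthin dipalmitate in the pellet. The tray should stay cold, and the analysis proceeds in the ordinary way.

Inject the lots in random order and confirm that the check standards meet the laboratory's usual limits. Fit a calibration line for each compound, then calculate concentration as (area − intercept) / slope. Multiply the concentration in mg/mL by the extract volume in mL and by the dilution factor, and divide by the grams of fruit extracted. State whether that mass is fresh or dry.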